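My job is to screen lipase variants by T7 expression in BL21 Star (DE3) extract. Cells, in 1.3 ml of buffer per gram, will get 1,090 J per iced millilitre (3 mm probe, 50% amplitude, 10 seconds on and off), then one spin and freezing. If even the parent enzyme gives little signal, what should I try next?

I'd be tempted to lyse harder, but I'd have tried only one forceful setting, and output can fall once a process passes its peak. In bacterial mating, extra donors can kill recipients and so deliver fewer edits.

My energy is already twice the optimum of about 540 J/ml. I'd be making too little enzyme, and could discard good variants as inactive.

Skipping run-off, the warm incubation, suits this strain at the optimum, whereas over-sonicated extract regains activity from it. So I'd clarify fresh lysate at 12,000 × g for 10 minutes at 4°C, hold it at 37°C for an hour, respin and freeze. Since rescue may be partial, I'd compare that with a 540 J/ml batch frozen directly, and screen with whichever makes more soluble lipase.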